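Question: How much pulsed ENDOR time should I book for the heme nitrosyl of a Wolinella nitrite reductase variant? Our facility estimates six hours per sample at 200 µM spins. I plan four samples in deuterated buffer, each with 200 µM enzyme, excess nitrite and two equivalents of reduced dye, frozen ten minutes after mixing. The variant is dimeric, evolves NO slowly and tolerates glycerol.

Best answer: That estimate assumes full sites, yet yours lose their occupant and can be reloaded only a few times. Once the resource for reloading dwindles, occupancy falls with it.

I suspect escaping NO will exhaust your dye. At half occupancy, six hours of averaging becomes twenty-four. Ten minutes may also be too early, as related variants can need over an hour, probably because slow proximal ligand loss drives the reduction.

Before booking, try forcing NO back onto the heme with excess donor. Reduce for 30 minutes, add about 30 equivalents of DEANO from alkaline stock, check that the buffer holds the pH, and leave capped for an hour. Those amounts come from 60 µM samples, so count spins by ordinary EPR before and after addition. Book six hours apiece only if the treated sample shows about 200 µM.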